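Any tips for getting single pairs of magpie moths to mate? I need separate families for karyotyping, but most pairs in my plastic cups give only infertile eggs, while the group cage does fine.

Let them pair in the group cage, then lift out the couples. Stock it with virgins, check every hour or so from dusk with a dim red torch and again at dawn, and ease each joined pair into its own cup, on its perch if possible. Once they separate, leave the female to lay on a currant or gooseberry sprig. Separate the sexes whenever you can't watch, since an unseen mating makes paternity uncertain.

If you need particular crosses, I'd tackle these causes in order:

1. The cups are probably too small and stuffy, as males find calling females best with moving air and room to fly. Give each pair a mesh cage or sleeve about 30 cm across, right beside the successful cage, with natural dusk, dark nights and roughly 18 to 22 °C.

2. One partner may not be ready or willing, which goes unnoticed in a group. Use males two to four days old with females one or two days old, and replace the male after two unsuccessful nights. Early males will keep for several days at about 10 °C.

3. The moths may be drying out or overheating. Mist lightly in the evening, provide a wick of 5 to 10% sugar water, and avoid direct sun.

The quickest check is to dissect a few failed females and look for a spermatophore in the bursa copulatrix. An empty bursa points to a pairing problem. If there is a spermatophore, suspect the male's fertility or an interrupted mating, and try fresh males left undisturbed. Keep doubtful eggs for three weeks, since fertile ones darken before hatching while infertile ones usually collapse.

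Set up about twice as many pairs as you need families, and freeze the labelled parents in case a brood has an interesting karyotype. If pairing still fails, isolate mated females from the group cage. You lose certainty about the father, but maternal families are enough for following the W.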